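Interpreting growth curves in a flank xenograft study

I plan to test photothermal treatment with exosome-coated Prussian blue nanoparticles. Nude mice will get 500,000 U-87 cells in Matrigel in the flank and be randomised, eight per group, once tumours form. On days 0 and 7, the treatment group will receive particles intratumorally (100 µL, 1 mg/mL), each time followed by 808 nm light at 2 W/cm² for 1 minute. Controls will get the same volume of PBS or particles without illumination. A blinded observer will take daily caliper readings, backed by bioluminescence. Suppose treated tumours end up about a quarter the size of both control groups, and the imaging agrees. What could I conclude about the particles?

Your readouts carry assumptions worth checking. Bioluminescence relies on tissue transmitting light similarly across groups, and Prussian blue absorbs the red light that normally escapes best. However, your unilluminated particle group contains the same pigment, and calipers don't depend on light. Calipers assume a smooth mass under normal skin, so scabs or swelling can distort them, but hardly enough to create a lasting fourfold difference that imaging also shows.

You also lack a light-only group, so the laser might contribute by itself. Nude mouse skin and U-87 tumours have little pigment and absorb weakly at 808 nm. One minute at 2 W/cm² should warm them by roughly several degrees to ten, too mild and brief to explain this effect. A tumour containing 100 µg of strongly absorbing particles can plausibly reach ablative temperatures. A PBS-plus-light group with temperature readings would confirm the distinction.

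You could reasonably conclude that the illuminated particles strongly suppress tumour growth, leaving tumours about 75% smaller, most likely through photothermal heating, while particles alone have no evident effect at this dose. That applies to direct injection into flank tumours, and does not establish a benefit from the exosome coating or delivery to the brain.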